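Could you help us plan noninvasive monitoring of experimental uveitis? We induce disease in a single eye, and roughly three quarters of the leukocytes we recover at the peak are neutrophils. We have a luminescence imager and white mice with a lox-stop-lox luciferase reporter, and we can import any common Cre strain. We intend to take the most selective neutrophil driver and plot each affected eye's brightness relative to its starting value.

Import LysM-Cre, even though it reports myeloid cells generally. The selective candidate, S100A8-Cre, may leave you unable to tell which eye is diseased in a live animal. Light from neighboring skin is a suspected cause. What qualifies a driver is how well the eye stands out with everything around it still in place.

1. Begin with a small pilot, since this recommendation rests on limited evidence from one uveitis model. Include sham injections, and verify disease by optical coherence tomography.
2. Dilate the pupils, cover the snout and ears, and start imaging ten minutes after luciferin. Average three or four exposures, initially three minutes apiece.
3. Calculate (affected eye flux − unaffected eye flux) / head fur flux for each session. Your proposed ratio would count a brighter background as inflammation.
4. Proceed if this index rises above baseline and shams and mirrors flow cytometry, which also gives you the neutrophil fraction.
5. If the index stays flat, image the globes dissected free of adjacent tissue. A difference that emerges only then points to masking.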